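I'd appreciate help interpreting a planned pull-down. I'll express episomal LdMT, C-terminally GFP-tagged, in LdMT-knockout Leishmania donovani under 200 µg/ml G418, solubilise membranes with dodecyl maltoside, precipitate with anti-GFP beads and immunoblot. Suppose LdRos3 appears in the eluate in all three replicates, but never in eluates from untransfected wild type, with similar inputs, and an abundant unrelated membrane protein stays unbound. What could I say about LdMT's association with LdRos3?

You could say that LdRos3 associates specifically and reproducibly with LdMT-GFP, in a complex that survives dodecyl maltoside solubilisation.

The wild-type control shows that LdRos3 doesn't simply stick to the beads, and similar inputs exclude a difference in the amount available. The unbound abundant membrane protein argues against recovery of membrane fragments or indiscriminate trapping in micelles.

Could the bulky GFP make the fusion unrepresentative? A tag that disturbed folding or targeting would most likely weaken partner binding, which would matter chiefly if you saw nothing. To create your positive result, it would have to make the fusion sticky for LdRos3 while sparing a plentiful unrelated protein. That is unlikely, especially as LdRos3 belongs to the Cdc50 family, the usual partners of P4-ATPases such as LdMT. Your claim of association also doesn't require the fusion to have full transport activity.

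You can report that the two proteins are components of the same stable membrane complex, consistent with LdRos3 being LdMT's beta subunit.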